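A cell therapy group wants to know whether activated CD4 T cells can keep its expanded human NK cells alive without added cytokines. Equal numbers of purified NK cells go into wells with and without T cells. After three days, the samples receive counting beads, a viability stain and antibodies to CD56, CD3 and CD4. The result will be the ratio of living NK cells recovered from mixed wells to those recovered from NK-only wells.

NK cells that have touched activated T cells can carry CD3 away with them, and by day three many may be CD4-dim. Their surface staining therefore depends on their company.

Suppose a mixed well holds M living NK cells and its control holds A. The desired ratio is M/A. If a CD3−CD4− gate rejects a share f in the mixed well and almost none in the control, it returns (1 − f)M/A. CD3 alone can put f between several percent and about two-fifths, enough to conceal a survival benefit. Counting beads cannot correct this misclassification.

The marker must therefore be attached before the populations meet. Give the purity-checked NK cells 5 µM CFSE for 10–15 minutes at room temperature, quench and wash, and seed both conditions from that batch. Dissociate conjugates with EDTA and pipetting at harvest. Obtain M and A from viable, single, dye-bearing cells, verifying CD56 and including those with CD3 or dim CD4.

These figures rest on few donors, so determine f for this product. Expanded cells may keep dividing, so also confirm that they remain brighter than unlabelled T cells.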